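## Chloramphenicol and rifampicin give different origin counts

With cephalexin added to block division, replication runout in chloramphenicol gives more chromosomes per cell than runout in rifampicin, even from the same culture. This happens in *E. coli* AS19 and MG1655, and the gap can be about a quarter.

The drugs look interchangeable because both stop synthesis of the initiator protein DnaA, and chloramphenicol stops it sooner. But swapping them can make a drug effect look like a biological difference. Watch for this whenever you count origins by flow cytometry, especially if you switch to chloramphenicol for a rifampicin-resistant strain or compare your counts with published ones. Clean peaks will not warn you, because they show that replication finished, not when initiation stopped.

## Why chloramphenicol counts higher

The likely explanation is that initiation continues for longer in chloramphenicol, possibly because ongoing transcription near the origin helps it fire as DnaA becomes limiting. Alternatively, rifampicin could undercount by aborting rounds that have just begun.

## Compare the drugs in your own cells

Results differ between labs, so check your own strain, growth conditions and doses before assuming either that the drugs agree or that a fixed correction applies. Split two or three exponential cultures between rifampicin (300 µg/ml) and chloramphenicol (200 µg/ml), each with cephalexin (36 µg/ml). After at least four hours at 37 °C, compare mean chromosomes per cell.

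## Getting a complete runout

Rifampicin plus cephalexin, at those doses and for that time, is a workable default, and runout finishes sooner than in chloramphenicol. It is not known to be more accurate, so verify the count independently if the absolute number matters.

Confirm completion by looking for discrete peaks and a qPCR origin-to-terminus ratio approaching one. Rifampicin runout fails when DnaA is strongly overproduced during treatment, so do not read those histograms as origin counts.

If you have only chloramphenicol data, report them as chromosomes per cell after chloramphenicol runout.

## Choosing the drug

If both drugs give discrete peaks and agree within replicate variation, use either. Otherwise, keep to one drug that gives complete runout in every sample you will compare, trying rifampicin first, and name it in your report.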